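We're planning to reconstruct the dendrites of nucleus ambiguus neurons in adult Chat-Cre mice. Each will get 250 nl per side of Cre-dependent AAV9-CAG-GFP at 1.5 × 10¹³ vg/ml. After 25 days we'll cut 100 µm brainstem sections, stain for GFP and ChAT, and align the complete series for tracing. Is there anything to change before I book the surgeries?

Severed dendrites are the usual objection, but your complete series lets you follow them between sections.

What catches my attention is a large dose in indispensable tissue, with the readout weeks away. That leaves time for delayed harm to overtake animals that seemed fine after surgery. In the mouse ventrolateral medulla, AAV can produce sudden toxicity at two to three weeks, by an unknown mechanism. You would be giving nearly 4 × 10⁹ vg per side, over ten times a dose sufficient for tracing, and your mice might never reach day 25.

Dilute the virus tenfold in cold sterile PBS, to 1.5 × 10¹² vg/ml, and inject 50 nl at three sites about 300 µm apart, on one side if that will serve. This is reported to avoid the toxicity while labeling axons as far away as the cardiac ganglia, though you'll need to verify that fine dendrites fill. No safe threshold is established, so book just a small pilot for now. Set humane endpoints and follow weight, breathing and activity every day through day 25 before committing the rest.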